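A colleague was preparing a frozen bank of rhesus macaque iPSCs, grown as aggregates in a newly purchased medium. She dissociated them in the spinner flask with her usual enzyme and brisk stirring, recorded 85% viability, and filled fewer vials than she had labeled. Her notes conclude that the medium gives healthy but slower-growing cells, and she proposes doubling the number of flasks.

Viability describes only the cells that reach the counter. Stirring in enzyme may have destroyed half of hers, which would look like slow growth.

Before adding flasks, she should sample a fully suspended culture and digest that sample gently, unstirred, for the same time. Recovery equals total cells harvested divided by the product of the sample-derived culture density and culture volume. Recovery well below the previous medium's would suggest greater shear sensitivity, which shorter digestion may not fix. That explanation is tentative, especially for macaque cells, so she should test slower stirring and remeasure.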